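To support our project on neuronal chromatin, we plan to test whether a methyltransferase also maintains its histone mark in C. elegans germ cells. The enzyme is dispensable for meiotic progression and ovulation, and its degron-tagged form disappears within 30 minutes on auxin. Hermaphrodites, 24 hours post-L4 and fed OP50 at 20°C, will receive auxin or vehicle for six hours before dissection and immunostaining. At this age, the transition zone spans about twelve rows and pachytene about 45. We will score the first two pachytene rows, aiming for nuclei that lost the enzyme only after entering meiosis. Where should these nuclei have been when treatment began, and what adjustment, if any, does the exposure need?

I need to convert six hours into distance along the gonad. In a well-fed young adult hermaphrodite at 20°C, meiotic nuclei move proximally at roughly one row per hour, a rule of thumb I am taking from memory. The enzyme is dispensable for meiotic progression and ovulation, so I have no reason to expect its depletion to change that pace.

Counting from the start of a twelve-row transition zone, the first two pachytene rows are rows 13 and 14. Six hours earlier, those nuclei would have been around rows 7 and 8, a little past the middle of the transition zone. Degradation takes at most another half hour, or half a row, so they would have lost the enzyme about seven hours after entering meiotic prophase and spent at least five and a half hours without it.

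Could faster movement undo that? To have been distal to the transition zone when the enzyme disappeared, they would have to cover about thirteen rows in under six hours, more than twice the usual rate. Even at one and a half rows per hour, they would start around rows 4 and 5. Misplacing the zone boundary by a row or two still leaves them inside it. Premeiotic replication precedes the transition zone, so dilution of the mark through DNA synthesis should not be mistaken for failed maintenance either.

I also wonder whether the exposure is long enough, since a stable methyl mark could outlast it. That would limit an unchanged signal to meaning that the enzyme is not detectably required over this interval. But extending treatment towards twelve hours would use up the margin that makes these nuclei informative.

I place the scored nuclei in the middle to later transition zone when treatment began, with little risk that they lost the enzyme before meiotic entry. I would keep the six-hour exposure as planned.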